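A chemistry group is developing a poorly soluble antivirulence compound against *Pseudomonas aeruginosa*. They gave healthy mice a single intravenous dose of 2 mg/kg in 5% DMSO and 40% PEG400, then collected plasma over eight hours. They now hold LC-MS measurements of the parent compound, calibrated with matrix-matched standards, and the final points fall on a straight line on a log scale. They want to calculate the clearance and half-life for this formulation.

A plasma concentration records how much drug remains in circulation, and drug is eliminated at a rate equal to clearance times that concentration.

Integrating over all time gives the total amount eliminated, which for an intravenous injection is the whole dose. Thus dose = CL × AUC, and CL = dose/AUC. In the terminal phase, concentration falls as exp(−kt), so the half-life is ln(2)/k.

Could the solvent undermine this reasoning? DMSO/PEG400 causes trouble when the outcome is bacterial burden, inflammation or gut leakage in infected animals. It can lower those outcomes itself, so the room left for a drug effect shrinks even with matched controls. These mice are healthy, however, and the outcome is drug concentration. There is no disease for the vehicle to suppress and no therapeutic benefit to hide.

The usual calculation therefore stands. Fit log concentration against time over the terminal points to obtain k. Extrapolate the early curve to time zero, sum the trapezoids, and add the last concentration divided by k to obtain AUC. Report clearance and half-life for the formulation given.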